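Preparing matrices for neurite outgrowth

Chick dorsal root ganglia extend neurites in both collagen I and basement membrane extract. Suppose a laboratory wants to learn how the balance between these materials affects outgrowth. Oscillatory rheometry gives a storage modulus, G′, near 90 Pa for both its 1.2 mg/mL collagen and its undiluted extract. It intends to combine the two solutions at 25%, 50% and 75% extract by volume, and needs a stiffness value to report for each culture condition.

The blends cannot simply be assigned 90 Pa. Combining the solutions dilutes both networks, and halving collagen concentration cuts its modulus roughly four- to eightfold. The extract may also interrupt fibril connections while being too dilute to carry much load. These losses tend to outweigh any gain from filling pores. Expect G′ to hold at about 25% extract, drop below both pure gels at 50–75%, and recover in pure extract. Characterise the series in five steps.

1. Work out the final concentrations. These blends contain 0.9, 0.6 and 0.3 mg/mL collagen.

2. Estimate the effect of dilution alone as G′(f) = Gc(1−f)^a + Ge·f^b, where f is the extract fraction and Gc and Ge are the pure collagen and extract moduli. Find a and b from the slopes of log G′ against log concentration for each material diluted separately. Provisional exponents of two give 45 Pa for the equal blend. This estimate is unvalidated and can predict softening at 25% where none is detectable.

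3. Measure at least three gels of every blend, using a single extract lot. Set each on the rheometer for 30 minutes at 37 °C, then read G′ at 1 Hz and 1% strain. A value above the estimate suggests reinforcement, and one below it suggests interference.

4. Examine fibril length and branching by confocal reflection microscopy, comparing each blend with collagen diluted equally in buffer. Pure extract shows no fibrils in these images.

5. Regard outgrowth in any softened blend as confounded, since ligands, stiffness and connectivity have changed together. To avoid diluting the collagen, fix its final concentration using a stronger stock. Measure again, because added extract may then stiffen the gel.

Evidence for the pattern is narrow and does not separate dilution from interference. The position and depth of the dip may vary with collagen source, concentration and extract lot, so report the values measured in step 3.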